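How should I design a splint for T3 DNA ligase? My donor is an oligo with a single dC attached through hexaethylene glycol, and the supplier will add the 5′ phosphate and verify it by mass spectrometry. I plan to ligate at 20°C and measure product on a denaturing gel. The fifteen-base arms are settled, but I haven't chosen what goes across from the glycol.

Best answer: A missing phosphate is the usual suspect in ligations, but your mass check covers that.

Look instead at the distance that your tethered end must travel. An opposing segment that is both long and rigid can probably keep such an end from arriving, while a limp one gives way.

With T4 ligase, six stacking adenines across this linker yield about forty times less than six thymidines. T3 would face the same DNA geometry, so I suspect that an adenine run could make it look incapable too, though the evidence comes from T4 alone.

Choose a spacer that the linker can span, made of bases that can loop out. Start with two thymidines, since two bases match its typical 19 Å and work best with T4. Order versions with one and three as well. Run time courses with enzyme slightly in excess of substrate, and 1.25 equivalents each of splint and acceptor. Adenylate building up would point first to ATP or pairing, and untouched substrate to the spacer. Keep whichever length gives the most product.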